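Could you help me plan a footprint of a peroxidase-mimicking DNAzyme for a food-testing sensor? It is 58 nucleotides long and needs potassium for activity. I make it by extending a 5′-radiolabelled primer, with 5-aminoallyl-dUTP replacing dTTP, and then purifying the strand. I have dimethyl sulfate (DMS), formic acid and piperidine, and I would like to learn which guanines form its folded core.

Normally you would read the formic acid ladder as A+G and the DMS lanes as G, expecting gaps wherever thymine would be. That will misnumber this strand, because aminoallyl-dU (X) gives bands in both reactions after piperidine. As you count upward, every overlooked X pushes later assignments toward the 3′ end by one purine in the ladder, or one guanine in a DMS lane.

1. Write out the expected bands first, using **A+G+X for formic acid and G+X for DMS**. Ordinary thymines in your primer remain gaps. Cleavage at residue n leaves a labelled fragment of n−1 nucleotides.
2. Anneal one sample in 50 mM KCl and a matched sample in 50 mM LiCl, which disfavours quadruplexes.
3. Treat with about 1% DMS for two minutes at room temperature, adjusting so that most strands stay uncut. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes.
4. Run both beside a formic acid ladder of the same modified strand, untreated DNA and a piperidine-only control. Even if that control is clean, X can appear in the treated lanes.
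5. Number from a distinctive cluster, since the smallest fragments may be lost. Bands strong only in the ladder are A. Use your sequence to divide those shared with the lithium lane into G and X.
6. Subtract background, normalise to total lane signal, and calculate protection as 1 − (potassium intensity / lithium intensity), for guanines only. An X beside a protected tract could otherwise pass for an exposed guanine.
7. Check that the resolved ladder bands match your count of A, G and X.

The evidence for X cleavage is limited and qualitative, so judge its strength from your own gel. If doubts remain, probe a copy made with dTTP, which should lack the X bands. Compare patterns, since mobilities may differ.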